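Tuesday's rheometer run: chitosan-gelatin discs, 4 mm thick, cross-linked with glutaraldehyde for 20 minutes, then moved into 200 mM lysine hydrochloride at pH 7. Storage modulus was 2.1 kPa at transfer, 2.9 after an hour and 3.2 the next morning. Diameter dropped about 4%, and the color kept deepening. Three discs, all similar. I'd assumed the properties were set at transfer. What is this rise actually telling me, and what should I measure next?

The rise most likely means that cross-linking continued after transfer. Lysine needs roughly an hour or more to reach the middle of a 4 mm disc, while the glutaraldehyde already inside keeps reacting. That fits a gain of about 50%, mostly in the first hour. The deepening color supports ongoing chemistry, although lysine and glutaraldehyde also form colored products themselves. Your bath may add to the delay, since lysine hydrochloride brings salt that can slow the reaction, so 200 mM may quench more slowly than 50 mM.

Two other things could contribute. Chitosan loses charge near pH 7, so it can contract and stiffen, especially if your gels started acidic. Your shrinkage is about 12% by volume if uniform, which probably explains only part of the rise. Gelatin also stiffens for hours below about 25 °C as helices form.

I'd run these next, with three discs each, measuring at transfer, one hour and overnight:

- Compare 1 mm and 4 mm discs in lysine. A smaller, earlier rise in the thin ones points to slow quench penetration, though they may start stiffer.
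- Compare lysine with an amine-free buffer of matched pH and ionic strength. A larger rise in buffer means that lysine is helping, a similar rise means that it's doing little, and a smaller one suggests that lysine products are adding links.
- Put discs without glutaraldehyde into lysine, if they hold together. Any stiffening there comes from pH, salt or physical aging.
- Compare 50, 100 and 200 mM lysine, plus 50 mM with 150 mM NaCl. If the added salt prolongs the rise, it's contributing. Choose the bath that stops the rise soonest, which may still be a stronger one where diffusion is limiting.

Warming an overnight disc to 37 °C is the quickest check on gelatin, since helices melt while covalent links remain. Compare it with a freshly transferred disc at the same temperature. Record mass and thickness too, and reset the gap to a consistent small normal force, because shrinkage changes plate contact.

For reproducible properties, use thinner discs and a large, stirred quench bath, buffered with 50 mM HEPES because lysine buffers poorly at pH 7, and wash afterward. If you need to keep 4 mm, treat the quench as part of the cure, confirm a plateau at 24 and 48 hours, and lower the glutaraldehyde if that is too stiff.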